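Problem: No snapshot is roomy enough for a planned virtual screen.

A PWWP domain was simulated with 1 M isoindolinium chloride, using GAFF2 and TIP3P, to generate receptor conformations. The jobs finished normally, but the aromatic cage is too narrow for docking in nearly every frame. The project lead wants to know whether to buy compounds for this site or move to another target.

Rejecting the target now could mistake undersampling for a rigid cage. Even cationic rings can stack, leaving few free probes to open it.

Check: Look for lasting clusters and a strong ring-centre radial distribution peak at 3.5–6 Å.

Remedy: If they appear, fix an uncharged dummy atom at each ring centre. Set dummy–dummy Lennard-Jones parameters to Rmin = 12 Å and ε = 0.0001 kcal/mol, and zero all other dummy pairs. Support for this remedy is limited, so verify even mixing in the rerun before choosing receptors or judging the site.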